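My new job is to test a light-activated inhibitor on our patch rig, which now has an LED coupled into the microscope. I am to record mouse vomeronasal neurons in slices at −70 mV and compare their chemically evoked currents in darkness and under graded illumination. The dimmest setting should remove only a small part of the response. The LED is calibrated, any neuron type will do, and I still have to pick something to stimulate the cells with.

Every sweep adds recording noise to whatever current my stimulus evokes, and light removes only a fraction of that current. With 1:100 urine I would have 2–4 pA, leaving modest inhibition buried. I will instead hunt through apical neurons for the few that answer 10 nM 17β-estradiol 3,17-disulfate (E1050). They should give around 500 pA, so losing a fifth means 100 pA. For each cell I will compute 1 − I(light)/I(dark). That amplitude is thinly documented, so I will check its size and stability in darkness first.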